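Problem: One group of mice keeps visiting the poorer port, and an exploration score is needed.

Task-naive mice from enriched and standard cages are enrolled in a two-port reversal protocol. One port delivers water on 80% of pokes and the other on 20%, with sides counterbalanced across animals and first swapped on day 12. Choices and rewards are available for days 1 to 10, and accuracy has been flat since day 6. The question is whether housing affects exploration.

Most people would first fit a value-learning model and count choices of the lower-valued port. For these records, that is the right approach.

The count runs into trouble after a reversal. The lower-valued port is then usually the animal's former favourite, and because habit can outlast the updating of values by dozens of trials, persistence gets scored as exploration. Here the records end on day 10 and the first swap comes on day 12. The mice have no earlier training, so the practised port and the better port are the same. Proceed as usual.

1. Fit each mouse's choices from day 1 onward. Start both values equal, and update the chosen port by Q ← Q + α(r − Q), where r is 1 for water and 0 otherwise. Model choice as P(left) = logistic(β[Q(left) − Q(right)]), estimating α and β.

2. Check that the fitted model reproduces the learning curves in both housing groups, because poor values would mislabel choices.

3. Take the plateau trials from days 6 to 10, so that early learning does not dominate. Extract the two values as they stood before each poke, and drop ties and trials without a response.

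4. Divide each mouse's choices of the lower-valued port by its number of retained trials. Record that denominator beside the score.

5. Compare the housing groups with one score per mouse, allowing for shared cages, and report the difference with its confidence interval.

6. Report the result as exploration in the usual sense of choosing against current value estimates, and state which days it covers.

There is no need to split choices by former preference or add a correction for leftover habit. A mouse that pokes the poorer port in these sessions is departing from both its reward history and its routine.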